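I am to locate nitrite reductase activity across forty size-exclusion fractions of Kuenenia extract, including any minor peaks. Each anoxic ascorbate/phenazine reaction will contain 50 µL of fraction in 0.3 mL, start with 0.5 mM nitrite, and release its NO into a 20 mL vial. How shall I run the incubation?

Wanting to see faint signals, I'm inclined to add anything that sounds as though it should boost them. But an improvement supported only by argument can backfire through effects that the argument omits, and in a screen the faintest positives vanish first.

My candidate would be a shaker. A roomy headspace raises activity, probably by drawing off NO, and mixing seems like more of the same. In practice, shaking lowers activity in Kuenenia assays. I couldn't have deduced that, since the cause is unknown, and the evidence is slim. Still, a small peak could sink into the blank, and I'd throw those fractions away.

So I'll use the big vials and keep the racks still, in the dark at 30 °C. I'll sample over two to four hours alongside enzyme-free blanks, giving weak fractions the full four. The shaker stays off unless paired vials show that it actually helps.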